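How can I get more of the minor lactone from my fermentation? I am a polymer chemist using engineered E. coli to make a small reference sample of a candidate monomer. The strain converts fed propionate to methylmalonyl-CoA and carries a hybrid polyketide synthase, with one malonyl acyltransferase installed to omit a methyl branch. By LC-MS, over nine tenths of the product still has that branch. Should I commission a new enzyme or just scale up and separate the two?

The proportion of each lactone depends on the cell's precursor pools as well as on the enzyme. As a working model, desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], with S describing the whole module's preference. Propionate fills the methylmalonyl-CoA pool, but E. coli keeps malonyl-CoA low, uses it for fatty acids and runs short in stationary phase. A sound enzyme can thus make mostly branched product, and its replacement would face the same shortage. Fix the supply first.

1. Install matC and matB from Rhizobium trifolii, which import malonate and convert it to malonyl-CoA. Malonate achieves little without them. Integration at a neutral site under lacUV5 saves a plasmid. The alternative importers MadLM and MdcF can be toxic on induction.
2. Grow the cells in rich defined medium to an OD600 of 0.6 and cool to 18 °C. Add 0.1 mM IPTG, 20 mM neutralized sodium malonate and 20 mM propionate, which the other modules still require. Harvest after six days.
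3. Run the parent and the matBC strain, each with and without malonate. Then vary malonate at constant propionate, watching titre and growth, because high doses slow the cells.
4. Record both absolute titres and their molar ratio for each host and feed. Your desired lactone should itself increase, in a way that depends on both matBC and malonate.
5. Decide about the enzyme only from supplemented cultures. If little changes, first verify that malonyl-CoA rose, using LC-MS or a parallel culture expressing RppA, whose product flaviolin absorbs at 340 and 520 nm.

The ratio can swing over a hundredfold, but titres may remain around a milligram per litre. The evidence covers little enzyme diversity, so let your controls show whether yours benefits. Folding or ketosynthase gatekeeping may still limit it.

Leave native malonyl-CoA synthesis running. Shutting it down with a bioH deletion and biotin-free medium is unnecessary and would also disable propionyl-CoA carboxylase.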